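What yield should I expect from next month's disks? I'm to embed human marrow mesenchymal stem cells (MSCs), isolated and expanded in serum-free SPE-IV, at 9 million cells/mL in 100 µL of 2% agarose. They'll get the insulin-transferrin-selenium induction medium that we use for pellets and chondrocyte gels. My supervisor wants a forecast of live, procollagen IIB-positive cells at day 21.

Any forecast I borrow from those cultures assumes that survival carries over to a new pairing of cell and surroundings. It needn't. A bare medium can be enough for cells in company and too little for the same cells alone, conceivably because they have nothing to grip.

For these MSCs in agarose, death by day 10 is a real prospect, though chondrocytes manage well. Extrapolating from either of our usual cultures could badly overstate my yield.

I'll propose leaving 5% SPE-IV in every feed, which protects viability and still lets conversion happen. Then I'd expect roughly four-fifths of live cells to express IIB, although about half of those released may be dead. The survival gain is too poorly quantified to promise a count, so I'll first compare supplemented and plain disks by live/dead staining around day 10, without digesting them.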